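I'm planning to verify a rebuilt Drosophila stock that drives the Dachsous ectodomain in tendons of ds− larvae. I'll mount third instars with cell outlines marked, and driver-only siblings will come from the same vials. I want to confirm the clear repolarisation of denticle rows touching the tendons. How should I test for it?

People will ask about age, because first-instar polarity barely depends on Dachsous, but you are using third instars.

Your available comparison omits the transgene altogether, which misleads whenever a nonspecific effect can imitate the response being sought. Antibody-free controls fail that way with mast cells, which pick up even irrelevant antibodies. With Dachsous, the imitation is a weak shift two cells away, which also occurs without its partner Fat and exaggerates the range.

You are looking for a clear change in immediate neighbours, however, and that response does not appear without Fat. The ordinary comparison will serve.

Score at least five larvae and five driver-only siblings blind. For rows 1, 2, 4 and 5, subtract posterior-pointing from anterior-pointing denticles, divide by the total including sideways ones, and look for rows that turn clearly toward the tendons.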